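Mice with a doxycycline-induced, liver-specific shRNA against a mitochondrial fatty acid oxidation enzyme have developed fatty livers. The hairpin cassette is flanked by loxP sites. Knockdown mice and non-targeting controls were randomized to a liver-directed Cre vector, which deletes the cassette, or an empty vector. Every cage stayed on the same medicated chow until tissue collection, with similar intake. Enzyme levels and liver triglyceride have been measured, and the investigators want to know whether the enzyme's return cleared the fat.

The chow never changed, and that determines what the comparison measures. Write liver fat as F = a(P) + b(P, D) + cV, where P is enzyme level, D is doxycycline exposure, b is the drug's effect, and V is 1 for Cre recipients and 0 otherwise.

Trouble arises when knockdown is ended by stopping doxycycline. Then P and D move together, and relief from inhibited mitochondrial translation in deficient animals can pass for rescue. Labs differ on that vulnerability, so anyone relying on withdrawal should test the drug in an independent deficiency model.

Here D is fixed. Among knockdown mice, Cre minus empty vector equals the effect of raising P at that exposure, plus c. Among non-targeting mice, it equals c. The difference between these differences therefore isolates the enzyme's effect, and no resistant transgene is needed.

Proceed with the usual analysis. Confirm that Cre restored the enzyme, fit triglyceride against hairpin, vector and their interaction, and report the interaction with its confidence interval. A larger reduction in knockdown mice supports clearance through the enzyme's return.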